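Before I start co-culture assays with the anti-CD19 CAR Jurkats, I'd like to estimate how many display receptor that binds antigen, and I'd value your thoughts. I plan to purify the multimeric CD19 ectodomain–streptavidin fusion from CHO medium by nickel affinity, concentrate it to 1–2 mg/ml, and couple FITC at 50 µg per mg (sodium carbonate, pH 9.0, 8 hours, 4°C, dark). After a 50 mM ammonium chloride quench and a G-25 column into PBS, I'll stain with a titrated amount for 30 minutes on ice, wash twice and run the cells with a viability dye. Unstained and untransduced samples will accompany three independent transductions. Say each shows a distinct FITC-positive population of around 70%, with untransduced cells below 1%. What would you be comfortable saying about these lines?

The untransduced cells are the first thing I'd look at. With fewer than 1% positive, the probe isn't sticking appreciably to Jurkats through its streptavidin, its dye or anything else, and the viability stain takes care of sticky dead cells. So the binding depends on transduction.

I do wonder whether FITC could modify lysines near the CD19 epitope and make you miss cells. Your ratio is a conventional one, though, offering roughly six to eight dye molecules per subunit, of which only some will attach, scattered over the available amines. The probe is also multimeric, so losing an occasional binding site should leave it able to bind. More to the point, every cell sees the same probe mixture. Serious damage would dim the whole positive population and slide it into the negatives, and you're describing a distinct population at a titrated dose. A modest loss of brightness would barely change that count, so the labelling doesn't worry me.

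Staining live cells on ice limits internalisation and reports receptor at the surface, and getting the same result from three independent transductions shows that it's reproducible.

I'd be comfortable saying that about 70% of the viable cells in each line display surface CAR that binds CD19, against a background below 1%. The three lines are comparable in that respect and suitable to take into your co-culture assays.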